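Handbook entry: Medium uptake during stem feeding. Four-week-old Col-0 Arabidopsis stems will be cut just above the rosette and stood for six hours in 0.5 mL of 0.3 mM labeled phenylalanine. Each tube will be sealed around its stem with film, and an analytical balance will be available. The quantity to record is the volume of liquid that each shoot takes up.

1. Confirm the readout. This feed concentrates free labeled phenylalanine in the bottom 2 cm, so tissue measurements require sampling that piece separately. Here you need only liquid uptake, which weighing gives wherever the label ends up.
2. Weigh each filled tube without its stem, then insert the stem and seal. The film keeps evaporation negligible.
3. Record the mass of any refill, since it adds to the supply.
4. Remove the stem and film, and reweigh. Uptake equals starting mass plus refills minus final mass.
5. Report one volume per shoot, taking 1 mg as about 1 µL.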